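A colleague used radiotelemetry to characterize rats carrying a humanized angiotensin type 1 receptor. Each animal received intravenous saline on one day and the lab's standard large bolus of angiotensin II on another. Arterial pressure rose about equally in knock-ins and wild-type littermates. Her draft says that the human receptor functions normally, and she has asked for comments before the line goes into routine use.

The recordings show that the receptor can respond, but they leave its sensitivity open. Under response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose, a ninefold potency loss gives 25% of maximum instead of 75% at three times the wild-type ED50. At fifty times that dose, both exceed 90%.

Using the natural ligand does not prevent this. In feeding assays, humanized MC4R can look impaired at roughly 40 pmol of intracerebroventricular α-MSH yet normal at 200 pmol, although those figures are provisional and do not transfer to angiotensin.

She should titrate angiotensin II in wild-type littermates in three- to fivefold steps to find the smallest bolus that reliably raises pressure. Both genotypes should then receive saline, that bolus, and one five times larger, in balanced order with recovery between them. She should analyze responses relative to baseline for a genotype-by-dose interaction, accounting for repeated measurements. A shortfall that the larger bolus overcomes indicates reduced sensitivity. If both boluses give maximal responses throughout, she must go lower before claiming equivalence.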